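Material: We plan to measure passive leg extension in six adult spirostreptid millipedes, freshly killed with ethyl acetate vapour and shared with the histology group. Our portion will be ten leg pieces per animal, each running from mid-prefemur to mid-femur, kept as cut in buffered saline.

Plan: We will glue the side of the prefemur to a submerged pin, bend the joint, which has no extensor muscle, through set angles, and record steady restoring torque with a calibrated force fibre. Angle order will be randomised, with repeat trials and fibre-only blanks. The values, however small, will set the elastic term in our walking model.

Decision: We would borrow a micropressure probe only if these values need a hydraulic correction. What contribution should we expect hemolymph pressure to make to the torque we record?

Our pieces are cut through the prefemur and the femur and kept that way, so the hemolymph space is open to the bath on both sides of the joint. Hydraulic extension needs the pressure inside the leg to exceed the pressure outside. An intact millipede might supply that difference from its trunk, but our pieces have neither that source nor a closed compartment to hold it. The depth of the saline adds nothing, because it presses equally inside and out.

Could we be closing the compartment by accident? Gluing a cut end might plug it, but we are attaching the side of the prefemur, which leaves both ends clear. Muscle or clotted hemolymph could narrow the openings, but it would have to seal both tightly to sustain a pressure. Through a partial obstruction, fluid displaced by bending should still drain over such a short distance. That could add a brief resistance as we change angle, but it should have faded by the time the torque is steady.

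The smallness of the expected torque doesn't change this. Even a slight pressure could matter against a weak spring, but in an open piece the pressure difference goes to zero once flow stops. Nor does the missing extensor mean that any extension we see must be hydraulic. The joint membrane, hinge cuticle and other passive tissues can store energy when bent and return it. Their properties could drift after death or with repeated bending, which our randomised angles and repeat trials should help expose, but that would be a change in the tissue and no pressure reading would correct it.

Living animals may still use pressure to help extend their legs. That would be a separate term in the walking model, and probing these pieces could tell us nothing about it. For the elastic term, torque measured without pressure is what we want.

We can be very confident that hemolymph pressure will contribute effectively nothing to the steady torque we record. We should go ahead as planned, with no hydraulic correction and no need to borrow the probe.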